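A treatment can kill a tissue and still leave the thing you want to measure, because the survival of that one component is a separate question. Pharmacologists meet this in rat eyes. You would expect a formalin bath to wash drugs away, yet pigmented eyes lose surprisingly little of those tested, for reasons nobody has established. Albino eyes lose more. Meanwhile, the cautious alternative, fresh dissection, leaves drug-rich pigment on the retina and inflates its reading. Avoiding an assumed loss creates a real error.

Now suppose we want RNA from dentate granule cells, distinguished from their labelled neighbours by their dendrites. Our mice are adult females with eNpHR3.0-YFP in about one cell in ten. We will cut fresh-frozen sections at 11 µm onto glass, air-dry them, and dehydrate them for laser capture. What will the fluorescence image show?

Dehydration is our formalin bath, and YFP is our drug. The cautious alternative is a nuclear reporter, which would conceal the very dendrites we need. The eye suggests looking before paying that price, although it can't tell us which reporters last.

That you simply have to know. Fluorescent proteins fused directly to multipass membrane proteins, as ours is, still outline somata and dendrites. Soluble ones disappear during air-drying, apparently by leaking out. If somata were enough, you would first pilot your existing tdTomato or EGFP, embedding fresh and keeping sections frozen until rapid dehydration.

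For shape, keep the fusion. Dry for five minutes, dip in 75%, 95% and 100% ethanol for 30 seconds each, and clear in xylene for one minute. Then find the dendrites at 40× and capture their somata promptly.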